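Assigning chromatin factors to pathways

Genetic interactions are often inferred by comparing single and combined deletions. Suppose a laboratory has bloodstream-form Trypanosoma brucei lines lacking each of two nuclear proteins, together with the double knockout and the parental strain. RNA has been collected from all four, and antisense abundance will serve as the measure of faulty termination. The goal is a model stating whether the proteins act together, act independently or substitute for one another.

A pathway model depends on which mutants are scored as normal, and that score depends on library preparation. Loss of base J gives local antisense peaks after poly(A) selection but almost nothing after rRNA depletion. Loss of H4v gives up to roughly twice the antisense across whole units after depletion, but little change after poly(A) selection. With only one preparation, a defective single mutant can appear silent and suggest a redundancy that does not exist.

Depletion cannot stand in for both, probably because its baseline antisense is 10–100 times greater. If a share f rises k-fold, the observed ratio is 1 + f(k − 1). Quadrupling a 3% share yields just 1.09, regardless of read depth.

Begin, therefore, by making two stranded libraries from every RNA sample, one oligo(dT)-selected and one depleted and random-primed. Use three or more replicates per genotype. Where available, J-null and H4v-null lines provide the respective positive controls.

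Next, obtain chromosome-wide counts for each strand in 5 kb windows advancing by 1 kb, broadening them for sparse data. Antisense is defined relative to each unit, so it does not capture head-to-tail readthrough. Convert to reads per million mapped reads and form mutant-to-parent ratios within each preparation. Avoid normalizing to overall antisense or unit interiors, which removes uniform increases.

Plot the ratios along the unit map, and give each genotype four scores: local and unit-wide change in each RNA fraction. Establish that sense coverage is unchanged. Measure the parental background in both preparations as well, since the quoted magnitudes have limited support.

Only then compare single and double mutants, score by score, naming the fraction behind each inference. Consider redundancy only after checking the single mutants in both fractions. A model that specifies readthrough, as opposed to altered processing or stability, also requires nascent RNA measurements.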